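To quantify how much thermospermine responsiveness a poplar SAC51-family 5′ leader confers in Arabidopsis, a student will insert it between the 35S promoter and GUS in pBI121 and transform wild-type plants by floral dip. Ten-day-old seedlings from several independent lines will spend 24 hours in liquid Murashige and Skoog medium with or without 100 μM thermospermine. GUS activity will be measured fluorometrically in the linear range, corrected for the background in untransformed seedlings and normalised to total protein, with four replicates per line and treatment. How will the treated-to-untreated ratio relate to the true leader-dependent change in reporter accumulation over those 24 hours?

The obvious reading is that the ratio measures the leader's effect on the amount of GUS. SAC51-family leaders contain upstream open reading frames that restrain translation of the main coding sequence, and thermospermine relieves that restraint. Comparing treated and untreated seedlings within a line cancels differences in basal expression due to insertion site and copy number, while a linear, background-corrected assay makes activity proportional to reporter protein.

This would be undone if thermospermine also changed transcription from the 35S promoter, since that effect would multiply the leader's. To matter, it would have to shift 35S output substantially, relative to total protein, within one day. There is little reason to expect that. The promoter is strong and broadly constitutive, whereas thermospermine's characteristic action is on translation of particular leaders. Both groups also share the medium, submergence and handling. Plain pBI121 seedlings would be a routine confirmation and should give a ratio near one.

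The straightforward reading therefore holds. The ratio should match, within experimental scatter, the leader-dependent fold difference in accumulated GUS at the end of the treatment, a total that includes the stable enzyme both groups started with. It should be calculated for each line and then summarised across lines. A ratio of two, for example, would mean that the leader's response left treated seedlings with about twice as much reporter per unit protein.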